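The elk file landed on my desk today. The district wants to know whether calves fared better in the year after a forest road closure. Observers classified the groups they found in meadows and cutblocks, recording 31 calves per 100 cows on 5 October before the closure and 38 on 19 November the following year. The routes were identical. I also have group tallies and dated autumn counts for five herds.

My first instinct is that another 45 days of deaths makes 38 more impressive. But these ratios describe only the animals found. In caribou, observed ratios can rise during autumn, perhaps because cows with calves are slower to join conspicuous groups. Identical routes would not prevent that. The evidence is regional and the explanation untested, so I need to ask the elk records.

I will fit ratio = intercept + b × day of year + c × year, giving each herd a random intercept and treating growing and declining periods separately. First I should plot date against year, since a steady drift would make their effects inseparable.

Taking 5 October as my reference, the second count becomes 38 − 45b. A slope of only about five calves per 100 cows per month would erase the gain. I will recalculate at both confidence limits of b, even if it is nonsignificant, and add sampling uncertainty from the group tallies. If those together could cover the gap, I cannot claim that calves fared better.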